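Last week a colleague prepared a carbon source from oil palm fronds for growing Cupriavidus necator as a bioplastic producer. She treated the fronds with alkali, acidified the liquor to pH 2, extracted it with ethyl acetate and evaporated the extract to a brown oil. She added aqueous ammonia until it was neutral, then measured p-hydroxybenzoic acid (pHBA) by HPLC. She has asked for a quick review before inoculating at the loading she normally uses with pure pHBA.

The record lacks the amount of ammonia added. Extraction at pH 2 probably brought along other acids, and such oils can consume about four ammonium ions per pHBA. At her usual loading, the resulting inhibition could outweigh any nourishment from other aromatics. She should measure R, the molar ratio of ammonium to pHBA. If it is well above the pure compound's value of 1, she should dilute the feed or remake it as follows.

1. Bring fresh liquor to pH 5.5 and extract twice with equal volumes of ethyl acetate, so that stronger acids tend to stay behind. Verify pHBA recovery, which may depend on the material and on prior acid heating (pH 2, 121 °C, one hour).
2. Transfer the pHBA into plain water, leaving colored matter in the solvent. Allow about twenty 200 mL portions for 1.6 L, and replenish ethyl acetate to maintain at least 500 mL. Stop when the portions contain little pHBA.
3. Reduce the combined water on a rotary evaporator to about 75 mM pHBA.
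4. Neutralize with ammonium hydroxide and determine R again. It should now be close to 1.
5. Predict culture ammonium as R × pHBA loading plus the measured net contribution of pH control. The guide of roughly 100 mM belongs to Novosphingobium, so establish a limit for Cupriavidus with an ammonium series. Surplus nitrogen can also suppress its polymer storage.
6. Begin at no more than about 45 mM total pHBA, lower if that limit requires, in doses keeping the culture below 20 mM. Follow product formation, and pause if pHBA or protocatechuate builds up.

These amounts are starting points borrowed from poplar processing, where support is slim and loadings above about 50 mM remain unproven. Unidentified organic compounds may also inhibit growth. Running pure pHBA alongside, at the same ammonium concentration, would show whether her extract carries that further burden.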